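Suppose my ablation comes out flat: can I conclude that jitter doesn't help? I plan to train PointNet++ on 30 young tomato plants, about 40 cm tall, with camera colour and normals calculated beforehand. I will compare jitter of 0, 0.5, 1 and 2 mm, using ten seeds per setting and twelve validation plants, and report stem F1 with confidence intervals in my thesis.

Best answer: People will ask whether seed variation could hide an effect, but ten seeds with intervals should expose any large one. Look instead at how little ground the settings cover. A flat response across a narrow range says nothing about what lies outside it, and noise meant to prevent memorisation probably starts working only once it makes the memorised detail unreliable.

Your largest setting is 0.5% of plant height. All four treatments leave the organs essentially in place, so a tie is what I would expect. You could conclude that jitter up to 2 mm doesn't help, but the broader claim might discard one of your best augmentations.

For a few dozen tomato clouds with colour and normals, the response can stay flat up to about 1% of height and then climb by some 15 points of stem F1 at 4-11%, although the organs are by then smeared out of shape. Those figures have a thin basis, but they show where to look. Add σ = 8, 16, 32 and 48 mm, which is 0.02-0.12 after scaling to unit height. Turn off default clipping, or those settings will be silently capped. Perturb only the training coordinates, afresh at every load, and keep raising σ until validation stem F1 stops improving.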